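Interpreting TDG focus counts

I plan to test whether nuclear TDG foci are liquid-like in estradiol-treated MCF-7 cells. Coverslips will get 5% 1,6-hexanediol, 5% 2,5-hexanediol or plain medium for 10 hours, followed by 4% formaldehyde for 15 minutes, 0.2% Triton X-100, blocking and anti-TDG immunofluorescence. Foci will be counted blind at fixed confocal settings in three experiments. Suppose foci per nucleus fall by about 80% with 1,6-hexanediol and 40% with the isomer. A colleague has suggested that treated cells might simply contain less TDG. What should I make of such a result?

I first think about what hexanediol is meant to test. It weakens hydrophobic contacts, and susceptible condensates dissolve within seconds to a few minutes. That speed is what makes a direct physical effect believable. Here the exposure is 10 hours, and 5% is roughly 0.4 M of a membrane-perturbing alcohol. By then I would expect most MCF-7 cells to be dead, detached or badly injured, with leaky membranes, disrupted nuclear transport, impaired kinases and abnormally compacted chromatin. That is easily enough to remove 80% of foci, whatever their material state, and the nuclei left to count would be a selected remnant.

Could the cells simply contain less TDG, as your colleague suggests? Over 10 hours, reduced synthesis, degradation and leakage all make that plausible, and at fixed settings even a moderate loss could push many foci below threshold. But I see depletion as one consequence of the wider damage. A normal TDG blot would not rescue the experiment, because dying cells would also stop the estradiol-driven transcription on which the foci may depend.

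Does the isomer help? It matches the osmotic load, but 2,5-hexanediol is generally less damaging as well as less effective against condensates. A split of 80% versus 40% could therefore just reflect unequal toxicity, and losing 40% with the control is itself a warning.

I would read this result as most likely reflecting cell injury, and as no evidence either way on liquidity. I'd repeat it with both diols for about 30 seconds to five minutes, checking membrane integrity, nuclear shape and total nuclear TDG intensity, and include a washout. Rapid, reversible loss favouring 1,6-hexanediol, with TDG levels unchanged, would support assembly through weak hydrophobic interactions. Calling the foci liquid-like would also need live-cell evidence such as fusion and fast photobleaching recovery.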